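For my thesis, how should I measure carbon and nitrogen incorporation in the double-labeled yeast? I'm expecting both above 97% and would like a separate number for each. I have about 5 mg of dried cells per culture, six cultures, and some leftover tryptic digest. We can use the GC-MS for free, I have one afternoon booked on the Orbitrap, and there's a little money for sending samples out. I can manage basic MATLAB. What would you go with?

I'd run the leftover digests on the Orbitrap and measure immonium ions. At low m/z you can resolve residual ¹²C from residual ¹⁴N, whose peaks are 6.3 mDa apart, giving separate numbers for protein labeling with simple arithmetic.

Inject about 0.5 µg per culture on a 20-minute gradient, running an unlabeled control first and a blank after it. Use all-ion fragmentation or very wide isolation, because narrow windows bias the isotope ratios. Start with HCD energy around 35–40, resolution of 120,000 and a scan beginning near m/z 70.

Fully labeled leucine/isoleucine appears at 92.110, with its ¹²C satellite at 91.107 and its ¹⁴N satellite at 91.113. Divide each satellite's intensity by the main peak's to get R. Carbon incorporation is 5/(5 + R), since there are five carbons, and nitrogen is 1/(1 + R). Average many strong scans, as weak satellites get underestimated, and cross-check with valine and phenylalanine. Report the mean and standard deviation across cultures.

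You can also record MS1 scans and fit large, intense, identified peptides over a grid of both enrichments. Match peaks within 1 ppm, because different carbon and nitrogen combinations give nearly identical shapes. Simulate with emass, as MATLAB's isotopicdist can be several ppm off near full enrichment, and check the fully labeled mass by hand.

GC-MS is your fallback if digest runs short. Hydrolyze 1–2 mg of cells in 6 M HCl at 105 °C overnight, dry, and derivatize with MTBSTFA. You would need to correct for the derivative's natural isotopes and fit several fragments in MATLAB to separate the labels. I'd save the outsourcing money, since routine isotope-ratio MS needs substantial, accurate dilution at this enrichment.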